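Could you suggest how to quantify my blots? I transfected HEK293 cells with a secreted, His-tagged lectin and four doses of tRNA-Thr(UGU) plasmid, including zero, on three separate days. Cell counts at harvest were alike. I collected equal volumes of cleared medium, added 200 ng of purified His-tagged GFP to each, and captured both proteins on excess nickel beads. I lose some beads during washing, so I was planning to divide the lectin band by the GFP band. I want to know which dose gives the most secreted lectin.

Your planned ratio is suitable. GFP becomes a misleading reference when the cells receiving the tRNA also have to make it. In HEK293 cells, tRNA-Thr(UGU) can increase production of co-transfected GFP, even an optimized version with hardly any matching codons, which makes the target's improvement look too small. Your GFP went in as finished protein after the medium had left the cells. The tRNA cannot have changed its amount, so its band tracks recovery, as you intended.

1. Subtract local background from both bands, using an exposure within the linear range.
2. Calculate R = lectin/GFP for every sample. Lost beads carry away both proteins in proportion, so this corrects for your washes.
3. Divide each R by the zero-dose R from the same day to obtain the fold change in secreted lectin.
4. Average the three days at each dose, which also evens out chance differences in transfection, and plot the individual points.

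Choose the dose with the highest mean, or the lower dose if the best two are indistinguishable.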